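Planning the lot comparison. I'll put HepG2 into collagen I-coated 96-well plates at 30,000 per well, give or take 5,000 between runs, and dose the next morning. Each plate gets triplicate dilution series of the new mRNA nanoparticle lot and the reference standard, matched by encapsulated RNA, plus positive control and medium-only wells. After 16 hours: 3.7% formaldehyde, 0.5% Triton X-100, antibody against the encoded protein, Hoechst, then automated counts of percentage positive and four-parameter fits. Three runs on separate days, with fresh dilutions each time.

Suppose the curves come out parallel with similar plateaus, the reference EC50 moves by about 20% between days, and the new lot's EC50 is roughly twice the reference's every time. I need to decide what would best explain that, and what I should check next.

The mRNA first enters the calculation as an encapsulated mass, usually measured by dye binding with and without detergent. This excludes free RNA, but still counts fragmented, uncapped and lipid-adducted molecules that yield little protein. Equal doses can therefore contain unequal amounts of translatable message, which would be a real potency difference. A wrong concentration assignment would also recur in every run, but it would need to be twofold, well beyond ordinary assay error.

During dilution and dosing, particles can stick to plastic, leak or remain in the medium. Those taken up are mostly degraded or recycled, with only a small fraction releasing RNA for translation. Both lots face the same conditions, so unequal losses would reflect the particles themselves. The resulting protein may be degraded, secreted or partly lost during fixation and permeabilisation, but it is the same protein from either lot and meets the same antibody and counting threshold.

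Seeding variation of about 17% could change HepG2 clumping, particle access and nuclear segmentation, and may contribute to the reference's 20% drift. However, each comparison uses one cell suspension on one plate, so these effects largely cancel in the ratio. To explain the result, density would have to disadvantage only the new lot, twofold, on all three days, which is implausible.

The best explanation is that the new lot has about 50% of the reference's potency per unit of encapsulated RNA. Parallel curves with similar plateaus fit a smaller effective dose, but cannot distinguish poorer message from poorer delivery. The next check is RNA integrity in both lots by capillary electrophoresis, alongside a repeat measurement of content and encapsulation. If those match, capping and lipid adducts should be examined, followed by particle size and lipid composition. Transfecting equal amounts of extracted RNA with a common reagent would locate the fault: a persisting gap implicates the RNA, while its disappearance implicates delivery.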